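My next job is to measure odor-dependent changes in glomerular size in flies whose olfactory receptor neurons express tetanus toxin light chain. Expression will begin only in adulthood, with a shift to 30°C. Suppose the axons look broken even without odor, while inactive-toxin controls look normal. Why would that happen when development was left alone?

The toxin can damage these axons in adults too. Anecdotally, older flies suffer less, though nobody knows why. Cooling also seems to help, probably by yielding less toxin, but if axons need release for upkeep, it might protect them merely through incomplete silencing.

I therefore need the mildest induction that verifiably blocks output. Age permitting, my first try will be eight adult days at 17°C, then 27.5°C, checking both axons and transmission. If the damage goes only when transmission returns, I will test another silencer before interpreting glomerular size.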